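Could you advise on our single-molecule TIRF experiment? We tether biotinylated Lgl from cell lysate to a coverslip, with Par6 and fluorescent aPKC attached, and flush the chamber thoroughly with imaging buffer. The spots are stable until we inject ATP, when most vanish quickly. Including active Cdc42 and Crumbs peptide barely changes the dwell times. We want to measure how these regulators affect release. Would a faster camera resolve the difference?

First incubate the tethered complexes with 10 µM ADP in buffer containing 10 mM MgCl₂, and keep that ADP in every later solution. Flushing a chamber, like washing beads, can strip the ADP left by catalysis. ATP then enters an empty pocket and bypasses the exchange your regulators may accelerate. Faster imaging cannot recover that step.

Lengthen loading until ATP-only loss stops declining, and keep unloaded chambers for comparison. Inject buffer, 100 µM ATP, regulators, or both, at the same ADP:ATP ratio wherever loaded complexes receive ATP. Use 1.4 µM active Cdc42, 100 µM GTPγS and 100 µM Crumbs peptide. Image intermittently for 15 minutes, at 16 °C if possible.

Correct for bleaching and substrate loss, then fit spot survival to F(t) = P + (1 − P)exp(−kt), with release rate constant k and resistant fraction P. Look for loading to suppress the early loss and regulators to restore release.

The reasoning rests on limited bead data, and your spots report only protein departure. Measure ADP dissociation directly before claiming accelerated exchange.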